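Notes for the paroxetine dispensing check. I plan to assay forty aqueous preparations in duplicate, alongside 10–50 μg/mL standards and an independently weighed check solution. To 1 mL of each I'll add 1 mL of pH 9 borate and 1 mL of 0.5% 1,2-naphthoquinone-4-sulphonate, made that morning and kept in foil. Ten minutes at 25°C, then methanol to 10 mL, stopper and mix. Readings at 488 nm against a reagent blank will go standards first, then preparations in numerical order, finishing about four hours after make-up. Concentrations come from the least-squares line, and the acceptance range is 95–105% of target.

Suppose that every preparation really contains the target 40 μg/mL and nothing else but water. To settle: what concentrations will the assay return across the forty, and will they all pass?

Let's start with the 40 μg of paroxetine in each aliquot, roughly 0.1 μmol. We add about 19 μmol of fresh quinone, so reagent is in large excess. At pH 9, enough of the secondary amine is unprotonated to displace the sulphonate and form the coloured aminoquinone. Any small unreacted fraction is shared by the standards, which get the same ten minutes. Leftover reagent contributes background, which we subtract with the blank.

Next we add methanol, giving the equivalent of 4 μg/mL. Nothing is extracted or filtered away, the product stays dissolved, and the stopper prevents evaporation.

Now we wait, and because the standards go first, any drift would appear as a trend with preparation number. We would need about a 5% change to fail a correct preparation, or somewhat less allowing for scatter. Could more colour form? The reaction should be essentially finished, and dilution slows whatever remains. Could colour disappear? The product is a conjugated vinylogous amide, resistant to hydrolysis, now sitting at room temperature in about 70% methanol with diluted, mild buffer. Free reagent is less stable in aqueous alkali, but dilution slows that change too, and the blank ages alongside. Drift large enough to matter in four hours is unlikely.

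Finally, we interpolate within the calibrated range. We should get about 40 μg/mL throughout, with scatter of roughly 1–2% and no meaningful trend in reading order. All forty should fall within 38–42 μg/mL and pass.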